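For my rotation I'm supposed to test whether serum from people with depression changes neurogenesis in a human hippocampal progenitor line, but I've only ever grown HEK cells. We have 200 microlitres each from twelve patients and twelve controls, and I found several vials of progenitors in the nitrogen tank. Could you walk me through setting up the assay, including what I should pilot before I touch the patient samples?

Start by learning to grow and differentiate the cells, then pilot with commercial pooled human serum. Find out the line and passage, and thaw the earliest vial, since extended passaging may weaken differentiation responses. Test for mycoplasma and freeze your own bank. Unlike HEK cells, they need laminin, gentle Accutase passaging at about 80% confluence and serum-free medium.

If they're HPC0A07/03C, they proliferate with 20 ng/ml EGF, 10 ng/ml FGF2 and 100 nM 4-hydroxytamoxifen, and differentiate when all three are removed. Seed two 96-well plates at roughly 12,000 cells per well in 100 microlitres, filling the borders with PBS. Add 1% serum the next day. After 48 hours, fix one plate for Ki67 and cleaved caspase-3. Wash the other into differentiation medium with fresh serum, and stain for DCX and MAP2 seven days later, counting against DAPI.

Pilot seeding density and 0.5%, 1% and 2% serum, including secondary-only wells and a known modulator such as cortisol. Check that it shifts DCX or MAP2, because a Ki67 response alone doesn't show that you can detect changes in neurogenesis. If neither moves, check the dose, staining and basal medium against your line's protocol. Move on once two runs agree and cells remain countable.

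Triplicates use about 9 microlitres per donor per run, so three independent runs leave plenty spare. Thaw each serum once on ice into 15 microlitre aliquots. Have someone code them, balance patients and controls across plates, and put pooled serum on every plate as a reference.

Analyse donor averages, giving twelve per group, and ask now about medication, age, sex and sample handling, since any could explain a difference.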